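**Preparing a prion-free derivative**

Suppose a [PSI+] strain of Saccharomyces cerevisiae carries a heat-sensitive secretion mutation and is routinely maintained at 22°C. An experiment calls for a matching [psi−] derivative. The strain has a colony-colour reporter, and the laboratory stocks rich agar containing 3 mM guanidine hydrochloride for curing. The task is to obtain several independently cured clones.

The curing dose must be established at the incubation temperature. Although nearly harmless at 30°C, 3 mM guanidine can delay or abolish even wild-type colonies around 22°C. Such failure does not demonstrate a need for Hsp104, and arrested cells cannot be cured, since prion loss requires division.

Set an incubator to the warmest temperature the mutation allows. Spot serial dilutions of mutant and wild type on 0, 0.5, 1, 2 and 3 mM, checking the batch with wild type at 30°C. Dilution matters because a streak may grow where scattered cells cannot. Compare colony sizes at matched times, then incubate longer to catch late colonies. Select the highest concentration that dependably gives isolated colonies.

Passage the strain through single colonies at that concentration, and score colour on drug-free medium beside an untreated control. This verification is essential, as the few qualitative observations available establish no dose that is both tolerated and curative at 22°C. If none works, transiently express dominant-negative Hsp104 or overexpress normal Hsp104.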